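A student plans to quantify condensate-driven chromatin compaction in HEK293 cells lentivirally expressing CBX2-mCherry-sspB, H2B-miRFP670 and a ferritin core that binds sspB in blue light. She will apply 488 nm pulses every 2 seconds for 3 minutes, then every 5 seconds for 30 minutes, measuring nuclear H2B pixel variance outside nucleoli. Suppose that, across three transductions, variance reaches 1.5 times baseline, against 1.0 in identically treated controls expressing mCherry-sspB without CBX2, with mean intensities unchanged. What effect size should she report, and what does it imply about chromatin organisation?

Higher variance at an unchanged mean suggests that the same histone signal has become less evenly distributed, so the question is whether that signal faithfully follows chromatin. Tagged H2B could perturb packing, or its free pool could collect in condensates. In stably expressing cells, though, most of it is incorporated into nucleosomes, leaving little to redistribute independently. The controls also carry the same label under the same illumination and stay at 1.0, which argues against the tag or light causing the change.

Bleed-through from bright mCherry puncta would escape that control, but mCherry is barely excited by the roughly 640 nm light used for miRFP670. With ordinary sequential imaging, it is unlikely to explain an increase this large.

She should report a 1.5-fold change, or 50% increase, in H2B pixel variance relative to baseline and control after 33 minutes, with its uncertainty across the three transductions. That corresponds to about a 22% rise in standard deviation or coefficient of variation. It supports CBX2 oligomerisation driving local compaction, with chromatin redistributing into denser and sparser regions. Variance is an index of that heterogeneity, so she should not describe the chromatin as 50% denser.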